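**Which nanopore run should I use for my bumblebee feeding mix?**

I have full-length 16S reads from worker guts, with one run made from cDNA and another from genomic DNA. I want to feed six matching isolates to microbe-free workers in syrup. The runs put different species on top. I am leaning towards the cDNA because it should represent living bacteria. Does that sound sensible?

Bacteria differ widely in rRNA per cell, and longer reads cannot change that. Use the genomic run, because you will be mixing by cell number. RNA can exaggerate the leader or promote another species, and the right strains in the wrong ratios can be worse than none.

Divide each isolate's mean DNA abundance by the total for all six, then use those volume fractions of suspensions matched for viable density.

Experience varies between labs and may not transfer to bees, so test survival and weight alongside microbe-free workers and workers given natural microbiota.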